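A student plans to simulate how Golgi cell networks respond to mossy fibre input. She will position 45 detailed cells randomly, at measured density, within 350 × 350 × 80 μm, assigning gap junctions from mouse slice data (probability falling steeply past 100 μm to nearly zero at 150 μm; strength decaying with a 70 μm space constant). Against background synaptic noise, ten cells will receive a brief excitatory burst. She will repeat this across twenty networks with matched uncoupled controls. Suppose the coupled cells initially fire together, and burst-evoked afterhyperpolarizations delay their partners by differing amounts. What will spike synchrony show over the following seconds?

The obvious expectation is that synchrony will drop sharply after the burst and then recover. Gap junctions pass slow voltage changes much better than fast spikes, so the long afterhyperpolarizations of the ten stimulated cells spread to their partners as effective inhibition. Each partner is delayed by a different amount, which scatters the phases of cells that had been firing together. Once the input ends, the same coupling that maintained the original rhythm gradually draws them back into step.

The small volume could conceivably undo this, because cells near its boundaries lack some of their neighbours. That would matter if the network broke into isolated fragments, or were so compact that every cell felt the same perturbation. As a rough estimate, a central cell has eleven or twelve others within 100 μm in the plane of the slab, a cell at an edge has about six, and one in a corner has about three. Most cells should therefore still have several coupled partners. The slab is also more than twice as wide as the maximum coupling range and five times the space constant, so cells will receive quite different shares of the disturbance. Its 80 μm depth is reasonable for the granular layer, which is itself a thin sheet. Missing neighbours may alter the depth of the dip and the speed of recovery somewhat, but the coupling is already sufficient to synchronize the cells and transmit unequal delays.

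The expectation therefore holds. Averaged over the twenty networks, synchrony will fall within a cycle or two of the burst and rebuild over many cycles, roughly a second to a few seconds depending on coupling and noise. The uncoupled controls will stay near chance synchrony, apart from a brief alignment of the stimulated cells, while the coupled networks will show transient desynchronization followed by recovery.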